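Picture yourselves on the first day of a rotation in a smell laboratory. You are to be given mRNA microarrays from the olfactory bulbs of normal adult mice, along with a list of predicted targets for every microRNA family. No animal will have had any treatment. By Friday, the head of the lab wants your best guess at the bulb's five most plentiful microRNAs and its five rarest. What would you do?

Most of you would average each family's targets, sort the spreadsheet and take five from either end. After all, microRNAs repress things. But only one end of that sheet earns its keep. In mouse and human tissues, leaving heart aside, lowered targets do point to more abundant microRNAs on average. At the opposite end, in mouse tissue arrays, microRNAs with raised targets are not detectably rarer than those whose targets haven't shifted.

So look downward. Take expressed genes and conserved TargetScan predictions, and keep seed families with over 50 expressed targets. Against all expressed predicted targets, test log expression for lowering with one-sided Wilcoxon rank sum and Welch tests, at p below 0.1. Then rank families by how many targets fall below the background median divided by how many fall above, passing a similar number from the top. Two passes out of three put a family on your shortlist.

Some of those will be false leads. On Friday, bring the shortlist, explain why the arrays can't name the five rarest, and ask for RT-PCR assays on your favourites.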